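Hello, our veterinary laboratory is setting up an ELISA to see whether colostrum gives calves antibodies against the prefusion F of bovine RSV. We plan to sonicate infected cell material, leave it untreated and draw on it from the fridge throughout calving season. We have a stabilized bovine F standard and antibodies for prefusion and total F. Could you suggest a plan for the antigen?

Untreated virus may not stay prefusion. Human RSV A2 can lose nearly all that form within days of refrigeration, and sonication depletes it too. Bovine strains may differ, so track prefusion concentration divided by total F concentration, both calibrated against your standard. Harvest when this ratio peaks, keeping everything cold and skipping sonication. Use the material that day, or fix it fresh for 12–24 hours at room temperature. Test formaldehyde concentrations around 0.05%, choosing the middle of the range that retains ratio and total F. Confirm stability and inactivation separately.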